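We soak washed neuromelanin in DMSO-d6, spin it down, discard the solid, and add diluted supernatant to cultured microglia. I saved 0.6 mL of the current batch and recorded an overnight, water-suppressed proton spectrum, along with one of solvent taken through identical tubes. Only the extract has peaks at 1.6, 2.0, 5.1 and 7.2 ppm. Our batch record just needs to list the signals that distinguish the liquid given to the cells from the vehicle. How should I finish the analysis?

Your comparison with the blank answers that question directly.

Trouble arises when peaks in a first extract are claimed as parts of the pigment itself. So little neuromelanin dissolves that loosely associated compounds stand out, and sorting them requires further extractions of the pellet and diffusion data. Your record concerns the liquid, though. Anything released by the solid reaches the cells and belongs on the list, however loosely it was held.

Process both spectra with the same line broadening, correct their phases and baselines, and reference residual DMSO to 2.50 ppm. Overlay them, allowing for any difference in scan count or receiver gain. Exclude the region distorted by water suppression. Then list every peak clearly above the noise that is absent from the vehicle, including the one at 7.2 ppm.

Label the entries as signals of this batch of extract. You can describe those at 1.6, 2.0 and 5.1 ppm as consistent with dolichol, and the remaining one as an unidentified aromatic signal. No further acquisition is needed.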